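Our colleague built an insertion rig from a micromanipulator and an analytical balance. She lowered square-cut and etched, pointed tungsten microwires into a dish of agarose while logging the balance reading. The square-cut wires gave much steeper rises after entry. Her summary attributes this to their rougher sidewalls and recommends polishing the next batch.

Polishing is premature, because the ends differ too. A blunt end can drive conical cracks and compress the gel, steepening the slope tens of times relative to a sharp tip's straight cut. Sidewall friction remains plausible, since it can supply most of the peak force. She should film both wires with a crack-filling dye (DiI, 2 mg/mL in ethanol), then repeat with lubricant. Cones implicate the end, whereas lower force with an unchanged crack implicates friction. Evidence for tungsten is preliminary and laboratories disagree, so her own images should decide.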